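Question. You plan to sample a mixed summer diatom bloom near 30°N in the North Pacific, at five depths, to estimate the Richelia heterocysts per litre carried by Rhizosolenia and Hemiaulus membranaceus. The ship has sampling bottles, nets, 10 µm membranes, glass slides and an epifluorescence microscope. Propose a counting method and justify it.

Model answer. The usual method identifies this symbiont by a single colour across different hosts. Such a method undercounts whenever some of the targets lack the identifying signal. That is a real danger in these waters, where Richelia inside Hemiaulus hauckii can be red and invisible on filters, and has to be scored by shape in live, crushed cells.

However, the hosts requested are Rhizosolenia and H. membranaceus. Their symbionts appear orange on filters even in this region, so the signal covers both populations of interest.

Direct counting is therefore appropriate. Filter a measured volume from each depth onto a 10 µm membrane. Under epifluorescence, identify each host, locate its yellow-orange trichomes and count their heterocysts. Divide by the volume filtered, and report the result separately for each of the two hosts.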